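DNA repair reporters are built to reveal how well cells mend a deliberate cut, with each successful repair yielding a fluorescent cell. Occasionally a drug produces fluorescence even when the cutting enzyme is omitted, perhaps by damaging the reporter itself. A repair inhibitor can then look ineffective.

Microbiologists meet a related problem when they infer iron starvation from one gene. In bacteria stripped of their efflux pumps, the gene hutA rises because a stress pathway also drives it, while other iron-responsive genes hold steady. The mechanisms differ, but each manipulation has separate access to the readout.

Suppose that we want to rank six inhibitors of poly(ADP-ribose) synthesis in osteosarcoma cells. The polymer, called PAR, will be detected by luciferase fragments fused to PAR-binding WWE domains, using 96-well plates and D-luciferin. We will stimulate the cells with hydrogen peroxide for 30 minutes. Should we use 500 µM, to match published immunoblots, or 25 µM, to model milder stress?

Peroxide, like the drug or the missing pumps, could affect the indicator as well as its intended target, since the luciferase shares a cell with the DNA being damaged. Any such effect would be misread as a change in PAR.

Those examples both inflate the signal, but this sensor is known to go the other way. Its output increases from about 12.5 to 50 µM and is suppressed at higher doses, for which oxidation is the unproven explanation. At 500 µM, even uninhibited wells could look dead, leaving little range in which to rank anything.

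There is no need to replace the reporter here, because a lower dose suffices. Choose 25 µM and verify a rise over vehicle. Then put a matched line bearing the nonbinding WWE mutation R163A through every treatment, and calculate fold changes separately for each line. Rank the compounds that dim the sensor alone, and flag any that dim both as interfering with the readout.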